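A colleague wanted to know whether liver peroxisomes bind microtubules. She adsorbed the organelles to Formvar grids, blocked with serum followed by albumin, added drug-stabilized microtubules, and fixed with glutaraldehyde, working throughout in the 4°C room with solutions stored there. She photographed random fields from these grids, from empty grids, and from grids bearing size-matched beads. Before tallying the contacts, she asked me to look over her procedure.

Her procedure is sound. Cold blocking can fall short when a grid is later warmed to 37°C, where the film itself may hold microtubules and create accidental contacts. Such assays need a second block at 37°C, using 10% goat serum with protease inhibitors for 15 minutes. Her grids, however, remained at 4°C until they were fixed, so that step is unnecessary. She should proceed with the tally, inspect the empty grids as usual, and compare the fraction of peroxisomes touching microtubules with the fraction for beads.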